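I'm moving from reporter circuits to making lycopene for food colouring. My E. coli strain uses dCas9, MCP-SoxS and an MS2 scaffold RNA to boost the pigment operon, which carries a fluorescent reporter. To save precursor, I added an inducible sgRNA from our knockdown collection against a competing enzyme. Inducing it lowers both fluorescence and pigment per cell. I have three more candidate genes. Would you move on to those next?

When two guides share dCas9, a reporter reflects how they divide that protein as well as what they target. Plain sgRNA apparently takes the larger share, so your knockdown may be starving the activator, and the other candidates could fail likewise.

First, reclone the knockdown spacer into your activator's MS2 scaffold. Aim it downstream of the enzyme's promoter, where it should repress even while recruiting SoxS, and keep the activator about 81 bases upstream of the operon's transcription start. Provide MCP-SoxS for both guides, and keep their expression moderate and leak low. Simply adding dCas9 is likely to help only partly and can be toxic.

Next, measure fluorescence and pigment with neither guide, each singly and both, confirming the knockdown by RT-qPCR. Repeat with a targetless guide on that scaffold. If inducing it reduces fluorescence, lower the repressing guide's expression while preserving sufficient knockdown.

Published experience is mixed, and the support comes from reporter circuits, so check this in your production strain before you discard any candidate gene.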